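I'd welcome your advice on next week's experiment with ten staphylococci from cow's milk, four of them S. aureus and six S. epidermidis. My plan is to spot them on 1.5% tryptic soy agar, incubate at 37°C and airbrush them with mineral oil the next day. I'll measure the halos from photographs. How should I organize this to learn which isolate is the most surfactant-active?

Pour extra plates so that you can run a drop-spreading assay as well. On your agar, S. epidermidis can make the bigger halo while an S. aureus strain has the more active colony extract, and your photographs would miss that.

Start three independent overnight cultures per isolate in tryptic soy broth, and spot 5 µL of each on parallel plates. Mist one set at 24 hours and photograph it immediately.

From an unsprayed set, take colonies at 18 hours, rinse them with water and vortex each in 500 µL of sterile water for 10 seconds. Pipette 20 µL onto Parafilm M, wait one minute and measure the diameter, with water and 1% SDS for comparison. More spreading means more activity. Because handling could affect the order, also test unrinsed 24-hour colonies adjusted to a common optical density.

Your milk isolates may or may not switch places, so make one league table per assay. If they switch by more than replicate error, keep both tables and write "largest halo" or "most active extract" beside each winner.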